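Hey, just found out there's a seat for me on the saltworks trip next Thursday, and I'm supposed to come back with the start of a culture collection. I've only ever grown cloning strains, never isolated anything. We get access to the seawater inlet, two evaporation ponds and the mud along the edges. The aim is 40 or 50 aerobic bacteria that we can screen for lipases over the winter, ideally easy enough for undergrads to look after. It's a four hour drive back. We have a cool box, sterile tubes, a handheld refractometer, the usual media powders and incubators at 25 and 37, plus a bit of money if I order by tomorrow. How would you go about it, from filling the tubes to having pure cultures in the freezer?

Aim for moderate halophiles, which grow quickly and suit undergrads. By tomorrow, order Marine Broth 2216, cryovials and tributyrin, and check your agar, NaCl and glycerol. Before leaving, pour and bag about 100 marine agar plates, split between unmodified, 8% and 15% total salt.

- On site, take duplicate 50 mL tubes of water and the top centimetre of mud at each spot, leaving them half empty. Record salinity, diluting brines that exceed the refractometer's range. Transport them cool, away from direct contact with ice.
- Plate by Friday. Make tenfold dilutions in sterile saline matching each site, and spread 100 µL, from neat to 1:100 for water and 1:100 to 1:10,000 for mud. Use the two closest salt levels, and refrigerate the leftovers for replating.
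- Incubate bagged at 25 °C, picking over two weeks. Take about 70 colonies across sites and appearances to allow for losses and duplicates. Skip very late red ones, which are often haloarchaea.
- Restreak single colonies three times on the same medium, check purity under the microscope, and keep those that regrow within three days.
- Freeze fresh cultures in their own salty broth with 20% glycerol at minus 80 °C, in duplicate, and test that they revive.

Give the students one set and keep the other as your untouched master.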